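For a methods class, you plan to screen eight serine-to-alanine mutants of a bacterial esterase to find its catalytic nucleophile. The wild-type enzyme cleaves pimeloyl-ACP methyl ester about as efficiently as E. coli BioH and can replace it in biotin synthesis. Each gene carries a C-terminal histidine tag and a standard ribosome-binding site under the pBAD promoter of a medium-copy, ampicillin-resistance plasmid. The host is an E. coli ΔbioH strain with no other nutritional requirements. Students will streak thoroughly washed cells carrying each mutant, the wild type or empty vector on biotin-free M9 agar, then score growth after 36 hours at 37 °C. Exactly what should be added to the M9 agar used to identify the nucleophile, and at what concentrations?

Your plates need a carbon source and plasmid selection, and the obvious recipe also includes arabinose to induce pBAD. Whether induction helps depends on how much esterase the cells need.

They need very little. E. coli requires only hundreds to thousands of biotin molecules per cell, and your enzyme is about as efficient as BioH. With a medium-copy plasmid and a standard ribosome-binding site, uninduced expression will probably suffice. Strong induction risks hiding the difference you want, because even a nucleophile mutant can retain trace activity, and a large excess of it might support growth by 36 hours. Overproduction could also burden the wild-type control.

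Could basal expression be too low? That is more likely with glucose, which represses pBAD further, so glycerol is the better carbon source. It also works whether or not your host can metabolize arabinose. A partly destabilized mutant might fail without induction, so lack of growth identifies a candidate rather than proving its chemical role, but most noncatalytic substitutions should leave ample activity.

Could carried-over biotin make everything grow? Thorough washing makes that unlikely, and the empty vector will reveal it, so avidin is unnecessary. The host has no other requirements, so it needs neither thiamine nor casamino acids, which can introduce biotin.

Use M9 agar with its usual 2 mM MgSO₄ and 0.1 mM CaCl₂, and add 0.4% (v/v) glycerol and 100 µg/mL ampicillin, with no arabinose, glucose or biotin. I expect the wild type and most mutants to grow, while the nucleophile mutant resembles the empty vector. I am fairly confident, but sufficient basal expression is an inference, so streak the two controls on this medium before the class.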